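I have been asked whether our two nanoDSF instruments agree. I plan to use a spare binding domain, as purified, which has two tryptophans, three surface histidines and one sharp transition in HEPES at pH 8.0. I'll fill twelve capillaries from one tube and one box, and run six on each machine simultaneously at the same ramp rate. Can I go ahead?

I'd be melting a protein without knowing what is attached to it. Those histidines could have picked up zinc during purification, metalloprotein or not, and an ion that favours the folded state would lift the Tm. To claim an intrinsic value, I would want a Chelex-treated sample beside the untreated one.

To mislead me here, though, the metal would have to differ between machines. Every capillary gets the same solution, so any extra stability appears on both sides and drops out of the difference. I'll go ahead with the stock as it is, label the values "as purified", and compare the gap between the instrument means with the replicate scatter.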